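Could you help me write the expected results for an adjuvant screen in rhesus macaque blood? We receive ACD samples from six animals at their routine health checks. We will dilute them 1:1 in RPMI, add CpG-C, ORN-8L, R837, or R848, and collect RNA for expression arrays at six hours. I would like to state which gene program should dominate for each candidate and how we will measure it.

Each array will sum the transcripts of many cell types that met the agonist amid plasma and anticoagulant. Interferon genes rise when some of those cells sense the ligand and release interferon. The profile therefore depends on ligand chemistry and sample matrix as well as the receptor.

1. Group your candidates by chemistry. CpG-C and ORN-8L are oligonucleotides, while R837 and R848 are small molecules.

2. Provisionally predict IL-1/NF-κB inflammation for both oligonucleotides, without promising even a secondary interferon signature. That is the expectation for human blood handled your way, although these ligands induce interferon in isolated mononuclear cells (PBMCs). Predict interferon for R837, and interferon plus inflammation for R848.

3. Test those predictions before the screen. The human evidence is thin, laboratories report mixed results, and macaques may differ. Split each pilot animal's sample into whole blood and PBMCs, and titrate both oligonucleotides in each.

4. Include an unstimulated well, R848 to show interferon production, and a recombinant IFN-α active on macaque cells to show responsiveness.

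5. Calculate two scores against each animal's unstimulated well. Use IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, and IFIT1, ISG15, MX1, and RSAD2 for interferon. Each score is the percentage of its genes induced at least twofold.

6. Read the controls before rejecting a candidate. If they work in blood and an oligonucleotide gives interferon only in PBMCs, suspect the matrix. B-cell activation by flow cytometry can provide separate evidence that CpG-C is active. Exclude endotoxin, and remember that inflammation alone does not prove the intended receptor was engaged.

If the screen must measure TLR9-driven interferon, use PBMCs unless your pilot demonstrates it in blood. Repeat the pilot if you change the anticoagulant, incubation time, or delivery formulation.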